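An agronomist would naturally assume that a white reference panel makes two spectrometers agree. I read that different internal optics can still offset their crop-water readings, possibly because stray light matters where the detector is weak. Only measuring the same plots with both reveals the gap.

Brain imagers can be similarly reassured by fixing a denoiser's random seed. The output becomes repeatable, but another seed removes different components and may favour another pipeline. What I take from both is that holding something constant hides its influence.

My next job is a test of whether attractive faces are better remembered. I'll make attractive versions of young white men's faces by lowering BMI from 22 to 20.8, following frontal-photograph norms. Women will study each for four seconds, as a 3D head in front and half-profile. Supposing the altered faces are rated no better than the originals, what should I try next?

I'd be using a calibration outside the setup that produced it, where its precision guarantees nothing. The norms are one spectrometer, or one seed, and my display is another. I could end up deciding that weight is irrelevant, or slimming further, when I had actually moved away from the optimum.

Two-view 3D faces are preferred about 1.4 units heavier than photographs, so my originals may already be at the peak. That is an unexplained observation from few faces, but new raters or new faces for the transform are unlikely to help, since they barely shift the optimum.

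I'd have women adjust my actual 3D stimuli, shifting the slider range in one block to exclude indifference. Then I'd use their optimum as the attractive version, and pilot a comparison several units away.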